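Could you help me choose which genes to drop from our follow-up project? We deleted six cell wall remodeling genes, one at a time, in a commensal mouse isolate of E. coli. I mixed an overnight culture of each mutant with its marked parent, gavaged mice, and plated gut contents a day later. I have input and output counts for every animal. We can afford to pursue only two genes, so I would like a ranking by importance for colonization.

Every dose came from an overnight culture. Some wall mutants are deformed during growth yet look normal in stationary phase, and they may pass through bile before dividing again. A severe defect can then appear slight, putting your best candidate last. Before ranking, do the following.

1. Image each strain during growth and in stationary phase, in your inoculum medium. Retest first those whose shape changes.
2. Run parallel competitions, one with both partners exponential and one with both stationary. Time harvests from individual growth curves and inspect the doses.
3. Equalize handling and viable dose. Calibrate by plating, since odd shapes distort optical density.
4. Divide each mouse's recovered mutant-to-parent ratio by its own inoculum's plated ratio. Compare the logs of these competitive indices between phases.
5. Compete the same mixtures in broth to identify general growth costs.

Rank with both indices in view, keeping any gene with a large gut defect in either phase in contention. Evidence for this masking is narrow, so your order may hold, but the present counts cannot establish that.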